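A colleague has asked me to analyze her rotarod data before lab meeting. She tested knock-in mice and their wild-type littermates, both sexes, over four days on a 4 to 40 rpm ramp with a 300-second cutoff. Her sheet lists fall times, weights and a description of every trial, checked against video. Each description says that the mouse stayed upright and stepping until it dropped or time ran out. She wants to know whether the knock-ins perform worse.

A fall time can contain two things: time spent keeping up with the rod, and time spent staying on after the mouse begins clinging and revolving with it. When mice do revolve, genotypes may differ mostly in that later stretch. Ending at the first revolution would then lose the effect, and using falls alone could pass it off as incoordination. I would need both times and a count of revolutions.

Here, though, every mouse stepped until its trial ended, and the descriptions were verified on video. Walking time therefore equals total time, and the remainder is zero throughout. Rescoring would give me back the numbers I already have. I will use latency to fall.

First I will match each trial to its mouse, genotype, sex and day, and mark those that reached 300 seconds. If there are many, the ceiling could be hiding a difference, and I will suggest an additional session at 8 to 80 rpm.

Then I will plot each animal's latencies and fit a model with genotype and sex, treating trials as repeated measurements on the same mouse. From that I will give her the genotype difference in seconds with a confidence interval. If the difference is small, I will see whether the interval rules out a deficit she would care about before describing performance as normal.

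I will look at improvement over trials separately, since a line can start lower and still learn just as quickly. I will also compare body weights, which can influence performance on the rod.

If the knock-ins come off earlier, her slide can say that they kept pace for less time, consistent with impaired coordination. Any claim about strength would take a grip or wire-hang test. For the question she asked, the ordinary fall-time analysis is the right one.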